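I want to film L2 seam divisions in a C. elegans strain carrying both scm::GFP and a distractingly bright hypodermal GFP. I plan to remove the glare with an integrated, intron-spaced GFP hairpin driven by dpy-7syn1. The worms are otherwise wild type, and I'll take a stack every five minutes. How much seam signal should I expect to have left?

Patchy silencing from array loss would be the usual concern, but your hairpin is integrated. Your answer turns on whether something made in one tissue acts in the next. Contact and a working transport system make that possible, without telling you how much arrives, so predictions based on them can overshoot badly.

Your hairpin is made in the hypodermis and would have to travel to reach scm::GFP. Assume that it does, and you would predict a dark seam, perhaps abandoning a workable film.

Expect the seam to stay bright. This design can strongly silence hypodermal GFP with no visible loss in the seam, though nobody knows why. Keep dpy-7syn1, because native dpy-7 is weakly active in the very cells you want to watch dividing. Reports of hairpin spread are mixed and modest dimming isn't excluded, so check L2 animals before filming. Set each tissue's exposure on siblings without the hairpin, then compare carriers at those settings.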